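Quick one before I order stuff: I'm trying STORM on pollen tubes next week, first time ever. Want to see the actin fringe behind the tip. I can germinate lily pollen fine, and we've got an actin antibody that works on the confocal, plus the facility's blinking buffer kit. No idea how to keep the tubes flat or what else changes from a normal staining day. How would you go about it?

I'd stick the tubes to poly-lysine coated #1.5 coverslips and put most of the effort into fixation, because the fringe is easily lost. Order Alexa Fluor 647 secondary, Alexa Fluor 647 phalloidin, EM-grade fixatives, the crosslinker EGS, borohydride and fiducial beads, plus cellulase and pectinase if you lack them. Phalloidin is worth running in parallel, since it's small and labels filaments densely.

Germinate for about an hour so the tubes stay short, then let them settle in a shallow drop. Fix while they're still growing, for 30 to 60 minutes. A good starting mix is 1.5% formaldehyde, 0.05% glutaraldehyde, 5 mM freshly added EGS and 0.05% Triton in 100 mM PIPES with 5 mM magnesium sulfate and 0.5 mM calcium chloride. Alkaline fixative, around pH 9, helps preserve the lily fringe. Wash at pH 7 and quench in fresh 0.1% borohydride. Add liquids at the edge, as tubes detach easily.

For antibody, keep your working digestion and staining, swap in the new secondary at about 1:500, and postfix for ten minutes. For phalloidin, use about 0.5 µM overnight in the cold and rinse only just before imaging, because it washes out. Check on the confocal this week for a collar a few microns behind the tip. If it's missing, sort out fixation first.

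Mount in fresh blinking buffer, with no antifade, and seal. If tips lift, hold them down with a thin agarose pad soaked in that buffer. Don't squash them, since you only need the lower side touching the glass. Use inclined illumination on that lower cortex, save a widefield image, drive the dye dark at full power and record about 30,000 frames at 20 ms. Add 405 nm only when blinking thins.

Expect bundles in one face of the fringe, as lily tubes are too thick to capture whole. If you want the entire collar, take an Airyscan or confocal stack from a spare coverslip.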